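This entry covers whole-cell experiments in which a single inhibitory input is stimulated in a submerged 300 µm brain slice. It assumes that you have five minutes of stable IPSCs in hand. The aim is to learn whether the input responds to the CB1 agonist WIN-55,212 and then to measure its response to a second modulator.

1. Maintain 10-12 ml/min and 32 °C, because slower or cooler perfusion may compromise washout.
2. **End 1 µM WIN after 2 minutes.** Partial suppression, typically around 40%, identifies sensitive inputs, whereas prolonged applications reverse poorly.
3. Wash for approximately 5 minutes. Omit CB1 antagonists, which would themselves occupy the receptors.
4. Introduce the second modulator only after amplitude holds within its baseline range, since recovery is not well documented. Otherwise, wash further or discard the cell.
5. If recovery fails routinely, schedule WIN last to avoid carryover.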